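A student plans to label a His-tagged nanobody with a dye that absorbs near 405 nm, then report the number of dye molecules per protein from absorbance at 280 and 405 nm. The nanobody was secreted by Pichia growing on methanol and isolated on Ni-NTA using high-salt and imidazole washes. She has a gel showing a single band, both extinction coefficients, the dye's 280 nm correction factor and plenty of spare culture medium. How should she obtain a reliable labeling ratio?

**1. The usual calculation assigns all absorbance at 405 nm to dye, which could overstate labeling here. Why?**

Proteins from this kind of culture can arrive carrying a yellow pigment with a broad peak near 400 nm. It holds on through imidazole and even 1 M NaCl, and a single band says nothing about it. Any that remains would be counted as dye. She should therefore scan the unlabeled protein. If nothing absorbs between 350 and 500 nm, no pigment removal is needed.

**2. If the peak is present, how should she prepare protein for labeling?**

The decisive step is washing the resin-bound nanobody with lauryldimethylamine N-oxide (LDAO). Triton X-100 does not release the pigment, and Empigen does so poorly. She should make all wash and elution solutions in 20 mM Tris, 150 mM NaCl, pH 8.0, and proceed as follows.

- Dialyze the spare medium against PBS and apply it to Ni-NTA.
- Remove weak binders with 20 column volumes (CV) of 20 mM imidazole.
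- **Strip the pigment with 20 CV of 1% LDAO.**
- **Flush out the detergent with 30 CV of buffer only.**
- Recover the nanobody with 300 mM imidazole.

**3. What must she establish before reporting the ratio?**

The procedure rests on a few related nanobodies, so she should start with two small portions, omitting LDAO from one. At equal protein concentrations, blanked against elution buffer, the treated sample should be colorless and show no signal across 350–500 nm. She should also look for nanobody in the LDAO wash on a gel and compare antigen binding. If binding drops, she can try 0.1–0.5% LDAO and rescan, since those strengths are unproven. Leftover detergent needs measuring if her application is sensitive to it.

She can then exchange into labeling buffer, label, remove free dye and calculate the ratio, where CF is the correction factor:

Dye per protein = (A405 / ε_dye) / [(A280 − CF × A405) / ε_protein].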